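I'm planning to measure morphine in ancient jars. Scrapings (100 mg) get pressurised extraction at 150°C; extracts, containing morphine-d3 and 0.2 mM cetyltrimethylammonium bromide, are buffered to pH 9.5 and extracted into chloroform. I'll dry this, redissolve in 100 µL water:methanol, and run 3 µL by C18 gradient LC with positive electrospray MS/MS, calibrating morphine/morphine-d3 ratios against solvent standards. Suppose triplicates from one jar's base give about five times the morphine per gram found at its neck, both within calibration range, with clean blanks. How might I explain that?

The cetyltrimethylammonium bromide stands out, because it can follow morphine into chloroform as an ion pair and strongly suppresses positive electrospray. Together with material from the scrapings, it makes your samples quite different from solvent standards. However, on a C18 gradient morphine elutes early and the surfactant much later, and both sampling positions receive the same amount. More importantly, morphine-d3 elutes almost exactly with morphine, so suppression or enhancement affects both nearly equally and cancels in the ratio. Any small mismatch would fall far short of fivefold.

I would therefore accept that the base scrapings contain about five times as much extractable morphine per gram. The simplest explanation is that an opium-containing liquid or paste settled there, soaked into the ceramic for longer and left a concentrated residue as it dried, while the neck had only occasional contact during filling and pouring. The more exposed neck may also have lost more to leaching and oxidation. That distribution fits morphine having been part of this jar's contents.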